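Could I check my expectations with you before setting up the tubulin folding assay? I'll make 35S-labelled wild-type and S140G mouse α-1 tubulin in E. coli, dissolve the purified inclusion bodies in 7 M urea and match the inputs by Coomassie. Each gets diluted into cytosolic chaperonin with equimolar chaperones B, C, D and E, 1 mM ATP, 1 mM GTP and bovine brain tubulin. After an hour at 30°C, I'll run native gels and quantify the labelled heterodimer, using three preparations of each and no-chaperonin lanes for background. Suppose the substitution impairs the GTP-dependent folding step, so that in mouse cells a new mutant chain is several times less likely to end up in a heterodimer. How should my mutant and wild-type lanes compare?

Let me follow the label through. On dilution from urea, α-tubulin can't fold by itself. It has to be captured by the chaperonin, go through ATP-driven cycles to a GTP-binding intermediate, and then pass through the tubulin chaperones to pair with β-tubulin from your brain tubulin. Any counts in the heterodimer band have therefore come through the step you suppose is impaired.

Could starting from denatured bacterial protein create a difference of its own? The substitution would have to change how much chain survives dilution and gets captured. But both proteins start unfolded, at matched inputs, and one serine-to-glycine change in about 450 residues should hardly alter their tendency to aggregate. Newly translated tubulin also does its folding on this same machinery. Losses on dilution should lower both yields similarly, leaving the comparison intact.

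The exact ratio needn't match that in cells, since an hour in a tube allows repeated folding attempts without degradation. Still, a several-fold defect should stand out across three preparations.

So expect a clear labelled heterodimer band in the wild-type lanes and a markedly weaker one at the same position for S140G, probably down several-fold after background subtraction. Label on the chaperonin should be broadly comparable, and the no-chaperonin lanes should show essentially no heterodimer.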